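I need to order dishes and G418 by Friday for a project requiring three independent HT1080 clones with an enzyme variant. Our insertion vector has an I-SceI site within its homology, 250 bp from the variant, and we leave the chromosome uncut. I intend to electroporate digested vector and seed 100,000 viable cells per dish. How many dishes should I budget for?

Make two changes before budgeting. First, send the vector in circular, using 10 micrograms with about 13 micrograms of nuclear-localized I-SceI expression plasmid in 0.8 mL. Digested vector may yield only a third as many resistant colonies, and tripling your order would not guarantee any targeted clones. Second, relocate the site about 1 kb from the variant, with homology on either side. At 250 bp, expect most targeted clones to lose the variant.

Then use this formula:

Dishes = clones wanted / (viable cells per dish × integration frequency × targeted fraction × retention fraction).

As planning assumptions, take 0.001 for integration, 0.001 for targeting and one half for retention. Three clones then require 3 / (100,000 × 0.001 × 0.001 × 0.5) = 60 dishes on average. Targeting could easily be threefold lower, so budget for about 200.

These estimates rest on a single locus and protocol. Check integration with a small pilot, plating about 500 cells without drug to correct for survival, before committing the full batch.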